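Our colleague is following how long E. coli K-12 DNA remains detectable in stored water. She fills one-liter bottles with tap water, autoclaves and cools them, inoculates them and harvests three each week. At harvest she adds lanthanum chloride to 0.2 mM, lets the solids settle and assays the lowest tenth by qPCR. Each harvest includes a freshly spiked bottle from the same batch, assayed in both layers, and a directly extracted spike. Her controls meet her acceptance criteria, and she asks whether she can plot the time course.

She can go ahead, and the concentration step needs no change.

The thing to ask about any lanthanum procedure is whether it was checked in the water it will actually be used on. One developed in autoclaved tap water may concentrate nothing when moved to water straight from the faucet, probably because alkalinity is too low. In that situation, 20 mM sodium bicarbonate should go in ahead of the lanthanum.

Her experimental bottles are themselves autoclaved, however, and her controls share their batch and organism. She is making no transfer to untreated water, and the controls show that capture is adequate. Introducing bicarbonate midway would only make the weeks harder to compare.

She should multiply each concentrate's copies per milliliter by its volume, divide by the overall recovery obtained from the matched control and direct spike, and plot copies per liter against time. Late nondetects should be shown as below detection, and very low values treated cautiously, since recovery may differ when little target remains.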